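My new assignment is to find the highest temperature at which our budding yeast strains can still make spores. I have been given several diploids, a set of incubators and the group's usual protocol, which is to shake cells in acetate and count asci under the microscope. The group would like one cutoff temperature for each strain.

What catches my eye is that every cutoff would come from liquid culture. Near the hot limit, a strain can barely sporulate in a flask while most of its cells succeed on agar. I'll therefore also spread YPD-grown cells, resuspended in water, on acetate sporulation plates, using three colonies per strain and ten days at each temperature, controls included. Then I'll count 200 cells twice, noting tetrads separately. Plates won't rescue every background, and direct comparisons are scarce, so I'll report each cutoff together with the method that produced it.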